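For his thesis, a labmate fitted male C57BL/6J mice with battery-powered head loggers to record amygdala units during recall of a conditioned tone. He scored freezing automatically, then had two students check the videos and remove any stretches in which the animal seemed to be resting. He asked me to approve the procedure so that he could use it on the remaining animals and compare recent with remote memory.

I cannot approve it yet, because the students may have been given an impossible task. A logger can lead even an adult male to set the device against the floor or wall, head drooping or tipped. That mouse could be freezing or resting, and closer viewing will not settle which. Removing those stretches sacrifices real freezing, while retaining them inflates it.

Test scorability before using more animals. Evidence here is anecdotal and supplies no safe weight. Weigh the entire assembly, then film habituated, unconditioned mice from the side for a full session, with and without it. Compare travel, immobility, and propping. If the logger causes propping or adds immobility beyond daily variation, lighten it or try a counterbalanced tether, and retest.

Calibrate only when head carriage is normal, and confirm low baseline immobility that rises with the conditioned tone. Report unclear stretches and analyze them both ways.

Should they remain common, compare recent and remote freezing in separate mice without loggers, under the same protocol. Use the recordings for tone-versus-baseline comparisons, without claims about individual bouts.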